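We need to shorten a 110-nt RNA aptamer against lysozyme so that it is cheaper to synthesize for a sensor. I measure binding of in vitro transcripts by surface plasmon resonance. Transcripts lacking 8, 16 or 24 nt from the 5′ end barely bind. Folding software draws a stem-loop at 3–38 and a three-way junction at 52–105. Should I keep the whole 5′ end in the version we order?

Test transcripts with no stem-loop at all before ordering. Each current deletion leaves an arm of that stem without its partner, and the freed bases may pair with the binding region. All three could fail even if the stem-loop contributes nothing to binding.

1. Make transcripts starting near 39, 44 and 49, followed by deeper cuts that dismantle the junction.

2. Refold them identically and inject equal molar concentrations over immobilized lysozyme. Divide reference-subtracted responses by molecular weight, since the signal depends on mass.

3. Calculate (variant − nonbinding RNA)/(full aptamer − nonbinding RNA), and set a threshold from control variability.

4. Choose the shortest reproducible binder, preferably one whose neighbors also bind, however many longer versions failed. Accept that boundary once the deeper cuts stay inactive.

5. Trim the 3′ end similarly, combine the trims, and confirm affinity and specificity with the sensor attachment in place.

Interference is only a possibility until you run these transcripts, and its frequency is uncertain. If binding never returns, keep the 5′ end.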